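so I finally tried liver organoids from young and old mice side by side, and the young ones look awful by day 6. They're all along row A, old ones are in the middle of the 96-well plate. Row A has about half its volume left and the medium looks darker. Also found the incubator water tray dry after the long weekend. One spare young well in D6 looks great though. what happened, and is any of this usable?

Row A almost certainly dried out. Edge wells evaporate fastest, and with the water tray empty they lost half their volume, roughly doubling the salt concentration and darkening the medium. Your healthy young well in D6 fits that nicely: same cells, protected position, good growth.

You can't use this plate to compare ages, because age and position are confounded and one young well isn't enough to rescue it. D6 and the old cultures are still useful for expansion, staining practice or working out seeding density, provided their volumes are near normal. Photograph the plate now and note the dry tray. For a quick confirmation, compare volumes in any other filled edge wells with the centre, where you should see the corners worst affected. Discard any wells that are cloudy or show microbes under the microscope.

If the young material is precious, replace the medium in row A completely with fresh, warm medium, since topping up with medium leaves the excess salt behind. Give it two or three days and passage anything that regains a bright, clean outline, with 10 µM Y-27632. Keep those as backup only, because the stress could affect later growth. If D6 expands well you can repeat from it alongside the old cultures at matched passage, but measuring initial organoid formation will need fresh preps, and an age comparison needs at least three mice per group.

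Refill the tray with sterile water today, and warn anyone else who had plates in over the weekend. Next time use only the inner 60 wells, fill the outer ones with 200 µl sterile PBS, and scatter young and old across the plate. Give each culture 100 to 150 µl, change it every two to three days, and use 200 µl before a long weekend. Keep the plate towards the back, away from the door, and make checking the tray part of your Friday feed.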